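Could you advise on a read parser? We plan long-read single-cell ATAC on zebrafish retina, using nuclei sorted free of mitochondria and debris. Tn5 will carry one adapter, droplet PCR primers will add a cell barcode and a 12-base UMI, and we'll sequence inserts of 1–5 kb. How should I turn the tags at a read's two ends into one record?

Mitochondrial reads are the usual fear with retina, but your sorting should deal with those.

I'd think instead about the symmetry of your molecules. Where the two ends of a strand can anneal, one can serve as template for the other, and labels that look separately acquired may be an original and its copy. Your lone adapter makes the ends complementary. A parser that expected independent UMIs could then reject much of the library as artifact.

With mammalian cells on one platform, about 80% of dual-barcode reads have matching UMIs, probably because strands fold back and copy their own tags. I'd expect this in fish too, since it depends on adapter design, but measure your own share.

Reverse-complement one end's tag and reconcile the cell barcodes, setting aside irreconcilable pairs as possible chimeras. Compare within-read UMI edit distances with distances after shuffling UMIs within each cell. A large excess near zero would confirm the matching. Choose a cutoff that few shuffled pairs pass, and treat reads within it as normal products whose UMIs correct each other. Record both UMIs for unmatched reads, and keep single-barcode reads as well.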